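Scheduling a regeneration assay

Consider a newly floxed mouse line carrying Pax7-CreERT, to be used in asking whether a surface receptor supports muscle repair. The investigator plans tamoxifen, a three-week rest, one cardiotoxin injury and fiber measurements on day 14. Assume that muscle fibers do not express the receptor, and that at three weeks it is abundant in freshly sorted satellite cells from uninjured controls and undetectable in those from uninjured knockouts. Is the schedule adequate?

An inducible deletion tests a protein's function only as far as the protein is lost. A preparatory injury is worth trying when resting satellite cells retain the product despite efficient recombination and lose it only after regeneration.

Here, uncultured cells from undamaged muscle already lack the receptor, and the fibers have none to deplete. The first repair therefore tests a true knockout, and another round would add eight weeks needlessly. Proceed with one injury, comparing day-14 fiber area with that of identically treated Cre-negative floxed littermates and Cre-only controls.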